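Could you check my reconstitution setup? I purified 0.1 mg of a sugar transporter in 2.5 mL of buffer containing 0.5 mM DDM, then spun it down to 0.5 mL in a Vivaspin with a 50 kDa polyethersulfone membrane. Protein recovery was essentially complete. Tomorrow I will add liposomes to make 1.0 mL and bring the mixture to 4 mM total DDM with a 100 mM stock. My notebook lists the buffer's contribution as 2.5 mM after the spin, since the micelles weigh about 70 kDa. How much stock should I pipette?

Start by replacing that 2.5 mM with an estimate specific to your concentrator. Comparing micelle mass with the cutoff does not predict retention. Dilute DDM passes almost freely through 50 kDa polyethersulfone (PES) Vivaspins, although it builds up in 30 kDa PES and 50 kDa regenerated cellulose devices. Your free DDM is probably still near 0.5 mM.

1. Choose a concentration factor, cf, for your device, detergent and starting concentration. Zero means that the concentration stays unchanged, and one means complete retention. Use zero here. The other two devices would call for roughly 0.6.

2. Calculate free detergent as final = initial × [1 + cf × (n − 1)], where n is the fold concentration. With n = 5, you have 0.5 mM in 0.5 mL, or 0.25 µmol. Your notebook counts an extra 1 µmol, which would leave you about a quarter short of the target.

3. Add protein-bound detergent, which stays behind in any case. It is usually below two grams per gram of protein, so allow up to 0.2 mg, or about 0.4 µmol. Your total is then 0.25 to 0.65 µmol.

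4. Calculate stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). Taking the middle of the range gives (4 × 1.0 − 0.45) / 96 = 0.037 mL. Plan on 37 µL, give or take 2 µL for the bound fraction.

5. Check the factor, because it rests on limited evidence. Spin buffer alone in the same way, assay the feed, retentate and filtrate, and confirm that the amounts balance. Then calculate cf = (final − initial) / [(n − 1) × initial].

6. Assay the real sample if you can, since protein, lipids or fouling may raise retention. For proton NMR, compare the one-proton DDM signal at 5.34 ppm with 1 mM DSS, using integrals per proton and correcting for dilution. Keep DDM above about 0.2 mM in the tube.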